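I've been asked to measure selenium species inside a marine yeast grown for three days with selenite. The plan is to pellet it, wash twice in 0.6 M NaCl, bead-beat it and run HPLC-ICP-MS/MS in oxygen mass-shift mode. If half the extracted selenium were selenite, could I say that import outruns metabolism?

Argon interference comes to mind first, but the mass shift handles that.

What bothers me is reading location from a homogenate. When neighbouring compartments aren't separated, one inherits the other's signal. A confocal spot aimed at a membrane does this, picking up receptors beneath it and inflating the surface count.

Any selenite stuck to my yeast's walls would pass as imported, and I might invent a metabolic bottleneck.

Saline does leave selenite on marine phytoplankton, and phosphate removes more while mostly preserving organic species. For yeast I can only suspect as much. I'll split a culture and give it one, two or three cold centrifugal washes, with or without 25 mM phosphate at pH 7.5. I'll compare extracts, since bound selenite may never reach a rinse. If phosphate lowers selenite to a plateau without lowering organic peaks, it goes into every wash.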